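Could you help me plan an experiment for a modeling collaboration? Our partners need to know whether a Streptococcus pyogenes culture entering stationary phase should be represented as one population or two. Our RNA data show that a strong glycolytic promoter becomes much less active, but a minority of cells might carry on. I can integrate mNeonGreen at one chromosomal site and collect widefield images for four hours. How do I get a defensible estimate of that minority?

Your estimate depends most on whether you can see cells both before and after they fade. Untagged mNeonGreen persists long after synthesis ends. The standard remedy, an ssrA tag ending in ASV, leaves single-copy signal almost invisible in this organism. Two populations could then merge into the background and look like one. Use LDD, which keeps cells visible and does decay here, despite its common use as a stable control.

1. Encode codon-optimized mNeonGreen followed by the full S. pyogenes ssrA tag, with its final three residues changed to LDD, and then a stop codon.
2. Place untagged and promoterless controls at the same locus so that position cannot explain differences.
3. Grow the strains in low-autofluorescence, RPMI-based defined medium. Begin with a 100× objective and exposures near 300 ms. Proceed only if growing reporter cells are clearly brighter than promoterless cells.
4. Confirm spectinomycin susceptibility, then treat exponential cultures with 100 µg/mL or with water. Subtract background and calculate k = −ln(F(t)/F(0))/t. The half-life is ln(2)/k.
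5. Collect images during growth, at arrest and every hour afterward. With complete shutdown and unchanged exponential decay, expect a loss of roughly a fifth by one hour and half by three.
6. Block translation in another aliquot at arrest. Its single-cell distribution shows what leftover protein alone looks like at each time.
7. At four hours, set a threshold near the top of that blocked distribution. Subtract the fraction of blocked cells above it from the fraction of untreated cells above it, and repeat with independent cultures.

Give the modelers that excess as the detectably active fraction, since weak expression may be missed. Also show them the distributions, because a uniform upward shift does not establish two populations. Your own calibration should take priority over these expected rates, which rest on bulk measurements in one genetic background. This reporter cannot resolve shutdown times that differ by minutes.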